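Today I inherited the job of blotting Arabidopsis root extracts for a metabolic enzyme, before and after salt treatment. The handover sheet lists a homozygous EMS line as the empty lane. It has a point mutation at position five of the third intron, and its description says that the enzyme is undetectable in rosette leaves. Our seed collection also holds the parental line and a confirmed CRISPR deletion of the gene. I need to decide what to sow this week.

I should sow all three. A change at position five may only weaken the splice donor, and the coding exons are untouched, so roots could make enzyme even if leaves show none. Until I have checked, I will expect a band in the EMS line with or without salt. I will run treated and untreated roots of every genotype on one membrane. If the EMS line shares a band with the parent that the deletion lacks, I will read it as residual enzyme and make the deletion my negative control.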